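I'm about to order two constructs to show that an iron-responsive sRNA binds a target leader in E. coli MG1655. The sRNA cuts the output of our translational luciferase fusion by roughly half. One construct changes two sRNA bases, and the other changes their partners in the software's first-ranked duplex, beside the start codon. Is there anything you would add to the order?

Possibly, because those sRNA bases may also pair elsewhere on the message. Repairing one of two required sites would make a real interaction look false.

Before ordering, scan the full leader and early codons against the 10–15 nucleotides around your mutation, with wobble allowed and the first-ranked site hidden. If even a weak second match appears, order reporters compensated at each site and at both. Test them and the original with no sRNA, wild-type sRNA and mutant sRNA. Don't reject pairing before seeing whether the combined reporter switches specificity.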